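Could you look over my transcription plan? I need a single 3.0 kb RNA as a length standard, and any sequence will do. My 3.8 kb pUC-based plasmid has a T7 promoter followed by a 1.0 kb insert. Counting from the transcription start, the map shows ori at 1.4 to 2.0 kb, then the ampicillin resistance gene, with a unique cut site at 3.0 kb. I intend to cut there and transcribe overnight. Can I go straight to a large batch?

Redesign the template first. Your transcript crosses the pUC origin, which can stop roughly half of T7 polymerases even when motif searches find no terminator. You risk a second RNA of 1.4 to 2.0 kb. Longer digestion or PCR of the same region would leave the responsible sequence in place.

1. Treat 1.4 kb, the distance to the origin's near edge, as this plasmid's limit. If a shorter standard would serve, end the template before that point with a cut or reverse primer.

2. For 3.0 kb, insert at least 1.6 kb more between promoter and origin. Adding 1.8 kb lets you end at 3.0 kb with room to spare. You could instead amplify an origin-free 3.0 kb region from another source with a promoter-bearing forward primer.

3. Verify that the finished template has only one T7 promoter.

4. Transcribe a small sample, treat it with DNase and run a denaturing gel, because new DNA can bring new stops.

5. If you try the old template too, look for a band ending within the origin. An insertion ahead of the stop should lengthen it by the inserted amount, while cutting farther downstream should leave it unchanged.

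6. Divide the short and full-length band intensities by their respective lengths to obtain S and F. The fraction terminating is p = S/(S + F). Raw staining follows mass and undercounts short molecules.

7. If you cannot rebuild, gel-purify the 3.0 kb band, allowing for about half the molecules being short and for further recovery losses.

Avoid uncut plasmid. It gives lengths d + kP, where d is the distance to the stop, P is 3.8 kb and k counts completed laps. Each rung holds about 1 − p times the molecules of the one before.

The precise stop is not established, and efficiency may differ with origin, direction, polymerase or conditions, so let your pilot decide when to scale up.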